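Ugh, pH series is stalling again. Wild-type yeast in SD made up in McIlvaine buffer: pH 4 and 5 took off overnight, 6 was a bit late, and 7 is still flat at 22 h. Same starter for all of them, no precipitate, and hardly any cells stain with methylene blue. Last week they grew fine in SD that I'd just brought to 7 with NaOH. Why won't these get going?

Most likely it's the buffer. At pH 7, McIlvaine can cause a long lag even at one-fifth strength, and your methylene blue result fits cells that are alive but stalled. Last week's SD had almost no buffering, so those cells probably also pulled it down to a comfortable pH within hours.

McIlvaine may hurt in two ways. Citrate binds magnesium, calcium and trace metals more tightly as the pH rises, without leaving a precipitate. Full-strength buffer also carries about 330 mM sodium at pH 7, and yeast tolerate sodium less well near neutrality.

For the next series, use one-tenth strength throughout (16.5 mM Na₂HPO₄ and 1.8 mM citric acid for pH 7). Use YNB without ammonium sulfate and add 2.5 g/L each of ammonium sulfate and urea. Ammonium drives pH down and urea nudges it up, so little buffer is needed, while urea alone can slow growth. Check the pH and filter sterilize, since heat decomposes urea. Expect a fall of up to half a unit over two days, but pilot it with your strain beside the NaOH-adjusted SD, following lag and pH.

For tighter control, try 50 to 100 mM succinate for pH 4 and 5, MES for 6 and MOPS for 7, all adjusted with KOH. These may affect growth too, so run MES and MOPS side by side at 6.5.

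To pin down the cause, inoculate four tubes at OD 0.1 from a log-phase starter. Use your current pH 7 medium, the same with an extra 10 mM magnesium sulfate and about 10 µM each of iron and zinc plus 1 µM copper, SD with 100 mM MOPS at pH 7, and that MOPS medium with 0.3 M NaCl. Rescue by metals points to metal limitation, while growth in MOPS that disappears with salt points to sodium. Measure every final pH.

Give the current flasks until 48 to 72 hours, as they may still go. If 7 stays flat even in light buffer, pH itself may be limiting iron and copper uptake, so pregrow the starter at 6.5 and add both across the whole series.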